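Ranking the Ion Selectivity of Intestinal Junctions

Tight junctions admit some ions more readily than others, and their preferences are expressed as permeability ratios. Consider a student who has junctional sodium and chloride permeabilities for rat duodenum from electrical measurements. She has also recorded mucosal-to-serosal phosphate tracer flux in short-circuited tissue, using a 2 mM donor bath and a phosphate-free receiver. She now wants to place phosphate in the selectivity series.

The ranking requires a second phosphate flux. At 2 mM, carriers may be saturated yet still supply much of the absorption, so dividing absorptive flux by concentration can rank phosphate too high. In matched tissue at zero voltage, move both phosphate and tracer to the serosal side. Equal fluxes support passive movement. If absorption is larger, the excess estimates active transport, and the permeability to rank is P ≈ reverse flux/donor concentration. Even this runs high with secretion or edge damage. Without the reverse measurement, leave phosphate out of the series.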